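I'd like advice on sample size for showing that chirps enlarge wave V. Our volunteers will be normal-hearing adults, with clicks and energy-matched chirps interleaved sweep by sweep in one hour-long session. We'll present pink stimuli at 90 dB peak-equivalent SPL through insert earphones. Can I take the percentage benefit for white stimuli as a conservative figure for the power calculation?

Most people would worry about listeners growing restless over the hour, but interleaving spreads that evenly across both stimuli.

I'm more concerned that you're borrowing an effect size after changing the balance of the inputs. If a manipulation helps through one pathway and hinders through another, strengthening an input that feeds both need not improve the outcome.

Low frequencies are that input. They drive the apex, where the chirp helps, but at your intensity they also drive the base, ahead of its own frequencies. Your supposedly conservative figure is therefore optimistic, and you could miss a real benefit.

Chirps take amplitude away from the base, probably because its two sources of excitation fall out of synchrony. With white stimuli the cost is slight, but with pink it may approach a third in the highest band. Apical gain is roughly 40% for both, so the wave-V advantage is smaller with pink.

Switch to white if your question allows. Otherwise, pilot the pink pair at your intended level and use its paired differences for the calculation, treating my figures as provisional. If the effect halves and variability stays the same, you'll need about four times as many listeners.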